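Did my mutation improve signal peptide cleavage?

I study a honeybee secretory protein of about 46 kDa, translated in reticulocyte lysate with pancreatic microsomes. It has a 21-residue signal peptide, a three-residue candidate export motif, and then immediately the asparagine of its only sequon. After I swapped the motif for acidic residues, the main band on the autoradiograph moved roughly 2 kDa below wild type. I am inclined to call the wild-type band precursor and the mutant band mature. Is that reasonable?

The asparagine at mature position four is what stands out. Acidic residues in the short gap before it can stop glycan attachment while leaving cleavage normal. Wild type can be glycosylated there even if an export receptor engages the adjacent motif during synthesis. Both of your bands could therefore be cleaved, with the mutant one glycan lighter.

Size cannot settle this. Your signal peptide contributes about 21 × 0.11 = 2.3 kDa, and a glycan contributes 2–3 kDa.

Start with proteinase K to remove untranslocated precursor. Next, replace the acceptor with glutamine in wild type, in your mutant, and in a cleavage-blocked construct. Load these beside the originals and run the 26 kDa marker off the gel. If your mutant lines up with the first two standards, below wild type, it is cleaved and has no glycan. If it runs above its own glutamine version, it has one. Consult the cleavage-blocked lane if the first two standards differ.

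Finally, digest with Endo H, which should lower glycosylated wild type and leave a glycan-free mutant unchanged. Do run this check, because the evidence is narrow, other labs' findings are mixed, and some acidic mutants are glycosylated normally.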